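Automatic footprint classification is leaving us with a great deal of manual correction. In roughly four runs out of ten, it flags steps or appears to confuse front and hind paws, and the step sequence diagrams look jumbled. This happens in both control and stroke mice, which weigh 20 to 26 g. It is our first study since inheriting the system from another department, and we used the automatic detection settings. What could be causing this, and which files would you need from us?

The likeliest cause is a setup that doesn't suit mice, possibly left over from the previous department. Since controls are affected too, stroke is unlikely to explain it. Replay a few bad control runs frame by frame to separate these possibilities.

- If visible prints are unmarked or fragmented, lower the intensity threshold or raise the gain. If the belly, tail or smears are marked, clean the glass and raise the threshold. Automatic detection is only a starting point.
- If prints look tiny or blurred, or a known length reads incorrectly, the camera may still be positioned for rats. Lower it, refocus, recalibrate and check the animal type.
- If prints are clear but the body outline is poor, check the ceiling light and retake the background image, because classification relies on body position.
- If mice pause or turn, narrow the corridor and train them for several days. Start with limits of 5 seconds and 60% speed variation.

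Test the changes on three controls, aiming for paw labels that match the video and regularity that is normal for your strain, usually 80 to 100%. Changing the gain or camera mid-study affects print area and intensity, so existing cohorts may be better finished with manual correction.

Please send us an experiment backup with videos of three good and three bad runs from each group, screenshots of the detection and calibration settings, your software version and a photograph of the setup.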